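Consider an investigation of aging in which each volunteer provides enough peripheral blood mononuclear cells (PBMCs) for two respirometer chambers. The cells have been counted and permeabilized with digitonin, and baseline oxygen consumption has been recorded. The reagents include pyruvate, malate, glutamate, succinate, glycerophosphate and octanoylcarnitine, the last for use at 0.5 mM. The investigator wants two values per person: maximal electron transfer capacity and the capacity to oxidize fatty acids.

A maximum read after giving uncoupled cells every available fuel is liable to be too low. Octanoylcarnitine at 0.5 mM can depress uncoupled PBMC respiration on NADH-linked substrates plus succinate, and subsequent readings carry that loss. Each endpoint therefore needs its own chamber.

Keep chamber A free of octanoylcarnitine. Record ADP-stimulated capacity, P, on pyruvate, malate, glutamate and succinate. Then add uncoupler stepwise until flux peaks, giving electron transfer capacity, E.

In chamber B, establish a coupled baseline with ADP and 0.1 mM malate. Add octanoylcarnitine followed by cytochrome c, and subtract the baseline from the resulting flux to obtain fatty acid oxidation. Given this early, the fatty substrate appears to leave ADP-stimulated respiration on pyruvate and malate intact. The other substrates and uncoupler may follow, although the resulting rate needs confirmation against A before it counts as maximal.

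Finish with both chambers uncoupled in the presence of succinate, glycerophosphate and rotenone, readjusting the uncoupler because new substrates can shift its optimum. A mismatch suggests underdosing, whereas a match says nothing about the now blocked NADH pathway. Add antimycin to find residual oxygen consumption. Also inspect (E − P)/E, which is roughly a tenth in PBMCs but varies widely. A clearly negative value points to inhibition, drift or a wrong uncoupler dose.

Because the inhibition is only sparsely documented, no standard correction exists. Estimate it locally by injecting octanoylcarnitine at an uncoupled plateau, with vehicle as a control for drift. Subtract residual consumption from the readings just before and after injection, and compute the loss as 1 − (after/before). This loss alone is no evidence of defective fat oxidation.

When a donor yields only one chamberful, let the main endpoint decide. Read E before any octanoylcarnitine, or use early addition for both endpoints once a few paired runs have validated it.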